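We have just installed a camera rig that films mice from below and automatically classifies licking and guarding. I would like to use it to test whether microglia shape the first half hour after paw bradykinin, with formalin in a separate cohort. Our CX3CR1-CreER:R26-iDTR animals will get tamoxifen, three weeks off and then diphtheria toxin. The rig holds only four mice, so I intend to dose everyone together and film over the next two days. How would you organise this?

Stagger the dosing so that every batch reaches the rig three days after its last toxin injection. The three weeks off will not protect macrophages in the dorsal root ganglia, and these cells can themselves drive pain. On your proposed days, you risk crediting microglia with the effect of losing both populations, however accurate the classifier is. Ganglion macrophages regain their numbers by day 3, when spinal microglia are still mostly missing.

First, use the regimen to which that timing applies. Inject tamoxifen intraperitoneally at 150 mg/kg every 48 hours for four doses, leave at least three weeks, and inject toxin twice at 50 µg/kg, 48 hours apart. Include toxin-treated controls in every batch.

Second, confirm the window locally, as it rests on little evidence. Take about six mice per point before toxin and at two, three and four days afterwards. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Express each density as a fraction of control. Adopt the first day when ganglia and skin approach one while the dorsal horn remains depleted.

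Third, on that day, establish that the groups match on the rotarod and on uninflamed mechanical and heat thresholds. Then inject the irritant and film immediately.

Fourth, harvest all three tissues from the animals you filmed and repeat the counts. This is your evidence of selectivity. A formalin trace with an intact first peak and a flattened second cannot replace it, because depleting macrophages with clodronate can give the same shape. Nor is an intraperitoneal clodronate group automatically a control for ganglion loss, as it may leave those cells intact. Stain its ganglia if you include one.

Finally, keep the claim narrow. The toxin also removes brain microglia, and newly returned macrophages may not work normally. Filming over several days would run into microglial recovery and require a second method.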